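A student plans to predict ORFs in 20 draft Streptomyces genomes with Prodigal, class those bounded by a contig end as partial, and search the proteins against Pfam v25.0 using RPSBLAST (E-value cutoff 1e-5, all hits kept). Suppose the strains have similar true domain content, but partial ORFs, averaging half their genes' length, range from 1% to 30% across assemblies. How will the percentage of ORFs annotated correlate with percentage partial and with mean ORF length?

An ORF counts as annotated if it retains enough of at least one domain to pass the E-value cutoff. A typical Streptomyces protein has roughly 330 residues, so an average partial ORF has about 165. Some fragments will retain a whole domain, while others will contain only a linker or too little of a domain to score.

The main consideration is whether fragments are recognised so readily that the expected loss disappears. RPSBLAST aligns locally and can detect truncated domains, so both pieces of a split gene may receive hits. This can inflate domain counts, but each piece also adds an ORF to the denominator, and multiple hits to one ORF count only once. Abolishing the trend would require fragments to be annotated as often as complete proteins, which is unlikely when many are short or only weakly conserved.

A second possibility is that breaks concentrate in repetitive polyketide synthase and nonribosomal peptide synthetase genes, whose fragments remain long and rich in domains. This could soften the decline among the best assemblies. However, 30% partial means more than two thousand fragments in a genome of this size, far more than those genes are likely to supply.

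As a rough illustration, if 75% of complete ORFs and 50% of partial ORFs receive a hit, overall annotation falls from about 75% at 1% partial to 67.5% at 30% partial. Over the same range, mean ORF length falls by about 15%, from roughly 330 to 280 residues. With similar true domain content, strain differences are unlikely to conceal that shift.

The percentage of ORFs annotated should therefore correlate negatively with percentage partial and positively with mean ORF length. Both correlations reflect the same underlying assembly fragmentation.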